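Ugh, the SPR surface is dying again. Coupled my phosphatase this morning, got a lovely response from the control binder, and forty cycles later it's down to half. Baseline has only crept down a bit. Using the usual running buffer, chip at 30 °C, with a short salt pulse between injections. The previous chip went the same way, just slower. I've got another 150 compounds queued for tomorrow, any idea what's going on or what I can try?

Most likely the phosphatase is unfolding or oxidising on the chip, since a nearly steady baseline means it's still attached. Try a fresh surface with these changes:

- Run at 10 to 15 °C to slow unfolding.
- Add fresh 0.5 to 1 mM TCEP for a cysteine phosphatase. For a metalloenzyme, supply its metal and omit EDTA.
- Replace the salt pulse with a longer buffer wash if your compounds dissociate.

Tonight, run forty cycles of just buffer and control. Gradual loss implicates the protein or conditions, while sudden drops in today's data point to sticky or reactive compounds. If it still fades, use biotin capture or a renewable His capture.

Tomorrow, inject the control every ten cycles, normalise to it, and split the queue across fresh surfaces.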